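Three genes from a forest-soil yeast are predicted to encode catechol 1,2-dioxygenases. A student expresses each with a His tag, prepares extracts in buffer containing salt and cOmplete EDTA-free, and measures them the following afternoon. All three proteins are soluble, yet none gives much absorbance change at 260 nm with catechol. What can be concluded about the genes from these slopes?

Catechol cleavage yields muconate, with an absorption coefficient of 16.8 per mM per cm. After subtracting the empty-vector slope:

U/mL = (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

That value equals the activity the cells made, multiplied by the fraction the buffer spares and the fraction surviving storage. The cOmplete EDTA-free cocktail can push the first fraction below a tenth. A day's refrigeration can halve the second, and freezing can take it to zero. A small slope therefore cannot establish poor iron loading or misannotation until both losses are excluded.

It follows that the student should divide fresh cells, lyse them cold with and without cocktail, and avoid EDTA. The unfrozen extracts should be assayed promptly with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, alongside a known-active control.

Because these hazards rest on a single yeast enzyme, each candidate also needs cocktail added back at the original dose and exposure time. Activity gained by omission and lost on addition identifies a working gene.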